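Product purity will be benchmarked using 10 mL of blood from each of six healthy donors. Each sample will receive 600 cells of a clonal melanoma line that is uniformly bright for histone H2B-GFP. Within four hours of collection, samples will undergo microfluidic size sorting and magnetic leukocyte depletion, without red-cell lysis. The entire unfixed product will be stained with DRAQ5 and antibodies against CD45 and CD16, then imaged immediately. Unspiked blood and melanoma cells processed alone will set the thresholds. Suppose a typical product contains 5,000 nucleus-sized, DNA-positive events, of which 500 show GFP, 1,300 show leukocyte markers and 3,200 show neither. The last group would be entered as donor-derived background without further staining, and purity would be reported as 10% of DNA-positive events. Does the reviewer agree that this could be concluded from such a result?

The unlabelled events make up 64% of the product, so their assignment matters. If many were melanoma cells that had lost their marker, 10% would understate purity. Microfluidic handling can rupture cells, and a soluble cytoplasmic fluorophore would then leak away, leaving an apparently negative nucleus. Histone H2B-GFP, however, is bound in chromatin and should remain with damaged cells and bare nuclei. The line is clonal and uniformly bright, imaging is prompt, and there is no fixation to weaken the signal. Melanoma cells processed alone further show where their fluorescence falls after passage through the device.

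Those control cells have not been exposed to blood, but the counts limit what any such exposure could conceal. Of 600 cells added, about 500 are already accounted for. Even if every missing cell were present without detectable GFP, they would explain only about 100 of the 3,200 events and raise purity from 10% to 12%. Ordinary spiking error would change that little, and four hours allows no meaningful expansion. Extensive fragmentation is also a poor explanation, since the events are nucleus-sized and melanoma chromatin would carry GFP.

The donor blood, by contrast, supplies tens of millions of nucleated cells per sample. A few thousand stripped leukocyte nuclei, weakly stained cells or erythroid precursors are plausible survivors, particularly because magnetic depletion preferentially leaves whatever lacks its target antigens. Omitting lysis may leave mature red cells, but these have no nuclei and should not pass the DNA and size criteria. Unspiked blood will also show whether the unlabelled population appears without any melanoma cells. Further staining might identify its members, but they would stay in the denominator whatever their lineage, so the reported figure would not change.

The reviewer agrees, with high confidence, that such a result would support entering this group as donor-derived background and reporting purity as 10% of DNA-positive events at this spike level. The benchmark can proceed without additional staining.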